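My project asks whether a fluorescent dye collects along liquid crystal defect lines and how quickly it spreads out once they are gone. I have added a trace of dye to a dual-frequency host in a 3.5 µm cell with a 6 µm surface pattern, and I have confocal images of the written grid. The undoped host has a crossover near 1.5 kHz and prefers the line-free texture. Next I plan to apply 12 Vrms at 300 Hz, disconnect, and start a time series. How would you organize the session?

Build the session around removing the lines reliably. At 300 Hz the director will stand up and the image may look clean, but the grid is protected by an energy barrier and can partly re-form when you disconnect. Returning lines could then pass for dye that is slow to disperse. Turning up the voltage is no sure remedy. What helps is first passing through the crossover, where vigorous director fluctuations break the network apart.

1. Locate the crossover in the doped sample on the warmed-up microscope by finding where the field changes from raising the director to flattening it. Both additives and temperature can shift it.
2. Write the grid and take your starting images.
3. If the crossover is still near 1.5 kHz, set 8 Vrms and glide from 5 kHz down to 700 Hz over roughly half a minute without changing the amplitude. Otherwise, move both ends so that they comfortably enclose it.
4. Follow the sweep in transmitted light. You should see agitation and lines coming apart. If some hold on, reduce the sweep rate or increase the voltage modestly. Excess voltage or frequency heats the sample, altering both the crossover and diffusion.
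5. Stay at the final frequency until the view is mostly vertically aligned and empty of lines. Then switch off and start recording.
6. Interleave fluorescence frames with transmitted images taken without polarizers, because crossed polarizers can mask lines in fine patterns. Reject runs in which periodic patches come back. Occasional domain boundaries are normal, but measure away from them.
7. Repeat the entire cycle several times.

Neither the failure rate nor the ideal sweep speed is established, so rehearse the erasure on your doped material first. Bear in mind that the fluctuations may stir the dye, and that much of it may spread before switch-off. If the first frame is already uniform, report only an upper limit on the spreading time.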